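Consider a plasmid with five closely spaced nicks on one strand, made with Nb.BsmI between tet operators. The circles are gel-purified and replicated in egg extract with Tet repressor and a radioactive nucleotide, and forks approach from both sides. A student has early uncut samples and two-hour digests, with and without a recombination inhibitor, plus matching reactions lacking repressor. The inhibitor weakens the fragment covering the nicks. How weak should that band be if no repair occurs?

Begin by counting the daughters that never broke, because they set the baseline. Replicating N plasmids gives 2N daughters. If a fraction f of the plasmids suffer collapse, each of those yields one linear and one circular daughter. There are then fN linear molecules and (2 − f)N circles.

The early linear and circular signals therefore obey L/(L + C) = f/2, so f = 2L/(L + C). Rapid repair lowers this estimate. Without repair, only the circles supply an intact spanning fragment, and its expected relative signal is (2 − f)N/2N = 1 − f/2. Even total collapse leaves half.

Five tandem nicks would be a concern if Cas9 were making them in the reaction, since stacked Cas9 sites can themselves suppress completion, probably through lingering protein. These nicks came from Nb.BsmI, which was purified away, and the repressor permits repair. The student can keep the substrate and read the comparison normally.

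Normalize the band to a reference fragment and the matching repressor-free reaction, allowing for replication efficiency. An inhibitor-dependent fall to 1 − f/2 means that detectable completion has been lost.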